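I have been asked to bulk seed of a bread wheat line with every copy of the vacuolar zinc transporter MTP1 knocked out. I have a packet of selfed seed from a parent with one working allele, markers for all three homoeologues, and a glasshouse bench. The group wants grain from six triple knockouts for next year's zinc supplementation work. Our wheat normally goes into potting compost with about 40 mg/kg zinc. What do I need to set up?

My first thought was plain compost, since rice and Arabidopsis mutants tolerate ordinary zinc. But wheat relies on MTP1 to hold surplus zinc in its stem nodes. Without it, anthers and carpels get roughly triple the normal concentration and both fail. I should expect no grain, even with wild-type pollen. Soil with half the zinc can restore height without restoring selfed seed, so I must cut zinc drastically from the seedling stage.

1. I will genotype at least 180 seedlings early, since only about one in thirty may be a triple knockout. Plants with one working allele stay in compost as fertile backups.
2. I will wash all compost off the knockouts' roots, because a plug carries zinc over. They go into equal volumes of sand and perlite, alongside wild-type siblings.
3. I will make feed with only 0.005 µM ZnSO₄, about a hundredth of the usual level. It also needs 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂ and 0.1 µM Na₂MoO₄, buffered with 2.5 mM MES at pH 5.8.
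4. I will feed three times weekly until maturity.
5. Just before anthesis, I will check that iodine turns the pollen black. Starchless pollen and anthers of 2–2.5 mm, instead of about 4 mm, suggest continuing toxicity. Alexander stain alone could fool me, since partly filled, dead pollen also turns red.
6. If fertility is poor, I will measure anther zinc before altering the feed. Around 90 mg/kg is normal for compost-grown controls, while over about 230 mg/kg points to toxicity.

The evidence is thin, comes from one cultivar, and does not separate zinc from the change of medium. I will check the rescue by comparing seed set with the siblings.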